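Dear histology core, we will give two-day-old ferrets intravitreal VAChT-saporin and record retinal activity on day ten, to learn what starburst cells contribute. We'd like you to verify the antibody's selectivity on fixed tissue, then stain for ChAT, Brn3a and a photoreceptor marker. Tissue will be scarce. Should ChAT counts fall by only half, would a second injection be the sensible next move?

We would first want to know what else the initial injection kills. A reagent that marks one cell type on a slide may destroy others in a developing animal, since a slide cannot show which living cells take it up or how well they tolerate it. Your panel leaves several retinal classes invisible. A second injection could therefore yield an apparently cleaner ablation while deepening an unseen lesion, and you would assign the whole physiological effect to starburst loss.

Horizontal cells are the important omission. In neonatal ferrets, VAChT-saporin can remove as large a share of them as of its target, with normal-looking photoreceptors and most ganglion cells still present. The evidence is limited and the mechanism unknown.

Let us cut vertical sections from day-ten eyes and replace your photoreceptor stain with calretinin, which labels both horizontal cell types. We'll count these at the outer edge of the inner nuclear layer, at matched eccentricity in treated and saline eyes, and measure thickness with DAPI. Any deficit should be confirmed with calbindin, which labels the A-type cells. If it is substantial, skip the second injection and seek a more selective way to test starburst function.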